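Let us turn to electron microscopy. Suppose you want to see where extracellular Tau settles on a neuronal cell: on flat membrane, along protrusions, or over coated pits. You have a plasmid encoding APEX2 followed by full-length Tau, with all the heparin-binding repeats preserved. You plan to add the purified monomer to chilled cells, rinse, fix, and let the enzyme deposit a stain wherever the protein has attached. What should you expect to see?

You may see almost nothing. A bulky enzyme on Tau's N-terminus can abolish surface binding despite intact repeats, apparently by covering a membrane-binding region at that end. So attach APEX2 to the C-terminus. The evidence is narrow and masking is unproven, so check before booking the microscope. Titrate both orientations and free APEX2 at equal molarity on cold cells, wash, and immunoblot what remains. Subtract the free enzyme signal at each dose, and image with the fusion whose remainder climbs. Otherwise, a bare membrane may tell you only where you put the tag.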